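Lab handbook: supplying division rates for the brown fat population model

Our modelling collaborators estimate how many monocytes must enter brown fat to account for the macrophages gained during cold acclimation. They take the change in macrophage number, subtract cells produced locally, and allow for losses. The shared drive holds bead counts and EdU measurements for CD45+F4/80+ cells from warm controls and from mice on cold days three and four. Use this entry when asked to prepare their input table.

The usual shortcut is to enter F4/80+ EdU labelling as macrophage division, but that gate includes monocyte-derived dendritic cells, which expand in the cold. Dendritic cells appear to do most of the cycling. Crediting their division to macrophages inflates local production and can hide the recruitment that the model is meant to estimate.

1. Resolve the gate before exporting anything, because every later number depends on it. Drop eosinophils and monocytes, and assign CD64+MerTK+ cells to macrophages. Identify dendritic cells among the others by CD11c with MHCII, adding CD11b and CD209a for the monocyte-derived group. Resident macrophages also express MHCII, so never use it alone.

2. Consult any matching single-cell data for an independent check. Map Adgre1, Birc5, Top2a and Mki67 across monocyte-derived dendritic cells (Cd209a, Itgam), type 1 dendritic cells (high Irf8), and resident (Folr2, Mrc1) and lipid-handling (Trem2, Gpnmb) macrophages.

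3. Tabulate counts per depot and labelled fractions by subset and condition, because pooling conceals who divides. The whole gate reads P = Σ(w × p), where w is a subset's share and p is its labelled fraction. Each contributes w × p / P. Hypothetically, 25% dendritic cells labelling at 21% and 75% macrophages labelling at 1% give 6%, which is six times the macrophage value.

4. Back-gate cells labelled by a two-hour EdU pulse on day three or four to verify their identity. Enter increased macrophage division only if the increase survives removal of dendritic cells.

5. Mark older counts and fractions as "F4/80+ myeloid cells", note dendritic cells as likely contributors, and withhold them from the macrophage inputs. Arithmetic cannot recover missing markers.

6. Use measured macrophage labelling rather than assuming zero. The dendritic cell attribution comes from transcripts in one depot at one cold time point, and the calculated influx remains an inference until it is traced.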